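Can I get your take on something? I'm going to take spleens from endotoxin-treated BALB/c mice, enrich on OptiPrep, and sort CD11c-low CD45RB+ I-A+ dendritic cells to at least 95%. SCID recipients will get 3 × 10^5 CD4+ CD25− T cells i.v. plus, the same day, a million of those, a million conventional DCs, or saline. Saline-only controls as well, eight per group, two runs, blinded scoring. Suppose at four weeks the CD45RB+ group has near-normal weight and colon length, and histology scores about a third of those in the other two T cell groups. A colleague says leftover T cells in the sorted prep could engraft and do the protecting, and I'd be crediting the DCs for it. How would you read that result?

Your colleague's mechanism is possible, since SCID mice let small T cell populations expand, so it comes down to numbers. At 95% purity you transfer at most 50,000 contaminants. Even if all were T cells, an ordinary splenic mix would supply roughly 5,000 Tregs, or one per 60 effectors. Strong protection generally takes something nearer one per ten or better. The real number should be far smaller, because mouse T cells essentially lack I-A and your density step and gates select against them. Any CD45RB-high CD4 cells that slipped through would tend to cause colitis.

The conventional DC arm helps too. If sorted from the same spleens, it should carry broadly similar stray cells, yet it doesn't protect. Contamination would need to be both heavily Treg-enriched and specific to one gate, which is unlikely. A CD3 and Foxp3 stain on a post-sort aliquot would document that cheaply.

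I would read the result as real protection by the sorted CD11c-low CD45RB+ I-A+ population, which conventional DCs at the same dose don't provide. Leftover T cells are a poor explanation. State the claim for the four weeks you observed, leaving open whether the DCs act directly or induce regulatory cells among the transferred T cells.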